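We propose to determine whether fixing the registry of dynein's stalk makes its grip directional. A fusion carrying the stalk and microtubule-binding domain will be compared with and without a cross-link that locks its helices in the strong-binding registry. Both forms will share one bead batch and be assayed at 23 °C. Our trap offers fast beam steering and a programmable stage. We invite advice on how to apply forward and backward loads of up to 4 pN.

The open choice includes how fast the load rises, which is easily treated as a matter of convenience. But a test can change the thing it probes. A molecular contact brought abruptly to a given stress may be in a different state from one eased there, and matching the final stresses won't reveal it.

Jumping the beam would expose both forms to this risk. The uncross-linked fragment releases faster forward after jumps, despite showing no preference when loaded slowly. The loading spike is a possible cause, and no safe jump speed is known. Your baseline would already look directional, so you could overlook a modest asymmetry gained through cross-linking and conclude that registry is irrelevant.

Please specify slow ramps, since a difference seen with jumps alone cannot be assigned to the protein. Leave the beam fixed and sweep the stage, using 0.025 pN/nm at 225 nm/s for the weaker form and 0.06 pN/nm at 90 nm/s for the stronger, cross-linked one. Both give nominal rates of 5–6 pN/s. Exclude attachments made before the bead has returned to the trap centre, and determine the real loading rate from the 200 ms preceding each rupture. Multiply that rate by the rupture-force density and divide by the surviving fraction to obtain release rates, with bootstrapped intervals. Then compare the two directions within each form, running the complete nucleotide-free motor domain alongside as an asymmetric control.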